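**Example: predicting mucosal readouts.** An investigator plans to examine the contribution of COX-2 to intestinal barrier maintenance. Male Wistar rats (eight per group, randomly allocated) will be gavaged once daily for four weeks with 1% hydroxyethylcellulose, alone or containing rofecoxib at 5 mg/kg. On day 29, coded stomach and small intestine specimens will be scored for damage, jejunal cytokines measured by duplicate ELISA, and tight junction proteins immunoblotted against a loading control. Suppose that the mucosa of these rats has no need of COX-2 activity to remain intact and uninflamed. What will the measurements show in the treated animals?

The detail to notice is the drug's selectivity. Four weeks of a conventional NSAID can ulcerate the rat intestine through a combination of cyclooxygenase inhibition, including COX-1, and topical irritation. Rofecoxib could damage a mucosa that does not need COX-2 if it shared those actions. However, it is non-acidic and at 5 mg/kg leaves COX-1 essentially active, so protective prostaglandin production continues. Any irritation from gavage is common to both groups.

The treated rats should therefore resemble the controls. Stomach and intestinal damage scores will be at or near zero, jejunal cytokines will remain at control levels, and normalised tight junction bands will differ only by ordinary animal and assay variation.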